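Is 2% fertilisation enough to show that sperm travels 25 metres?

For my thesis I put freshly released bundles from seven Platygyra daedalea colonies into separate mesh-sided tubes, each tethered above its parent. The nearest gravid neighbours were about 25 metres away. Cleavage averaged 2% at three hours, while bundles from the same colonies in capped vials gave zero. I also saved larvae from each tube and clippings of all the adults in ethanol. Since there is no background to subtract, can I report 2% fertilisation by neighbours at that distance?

**Best answer:** Those counts cannot show that any sperm made the trip. Platygyra can self, and each tube contained the parent's sperm from the start. A rate that low can be entirely selfing even with blank vials. Selfing can also emerge hours after the usual count. That delay is sparsely documented, so score your next vials at both three and six hours.

Your ethanol samples can settle it. Genotype larvae and adults at several hundred filtered SNPs. Run CERVUS and COLONY with selfing allowed and the mother among the candidate fathers, allowing for genotyping error and unsampled sires. Selfed larvae have only maternal alleles and keep about half her heterozygous loci, whereas clones keep nearly all. Outcrossed larvae have alleles she lacks.

Then report 2% multiplied by the outcrossed fraction. If none of n larvae is outcrossed, the 95% upper limit on that fraction is about 3/n, though few mothers make this optimistic. Without genotypes, call 2% a ceiling and say it could all be selfing.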